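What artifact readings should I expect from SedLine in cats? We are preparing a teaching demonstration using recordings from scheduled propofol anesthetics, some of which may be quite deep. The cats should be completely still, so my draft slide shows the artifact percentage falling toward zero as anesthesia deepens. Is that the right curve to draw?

Allow for high or low readings. In beagles, SedLine can flag heavily suppressed EEG despite quiet muscles. At peak suppression, average artifact is below the awake level with propofol or isoflurane but well above it with sevoflurane, and the drug is only one possible reason. For cats, check by comparing flat and continuous stretches within each animal, with muscles quiet and electrodes untouched.

Even a reading near zero cannot exclude heavy suppression. Replace your curve with the raw trace, suppression ratio and muscle activity, and teach students to judge depth from those together.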